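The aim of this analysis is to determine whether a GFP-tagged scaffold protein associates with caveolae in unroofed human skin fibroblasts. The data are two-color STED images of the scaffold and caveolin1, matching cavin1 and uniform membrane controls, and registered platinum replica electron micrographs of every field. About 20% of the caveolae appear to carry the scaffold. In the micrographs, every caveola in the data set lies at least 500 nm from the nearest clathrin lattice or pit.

The usual first step is to compare two-color overlap with randomized positions and a membrane control, and we will do exactly that. Those controls can mislead when caveolae lie within roughly 100–150 nm of clathrin, because protein on a clathrin rim then appears caveolar. Such data need a third color for clathrin. Here, the micrographs put all clathrin at least 500 nm away, much too far to contribute, so no additional staining is needed.

We will score each caveolin1 spot for above-background scaffold signal within about 75 nm of its center. We will compare the occupied fraction with both controls, using cavin1 as the positive reference. We will then align about 100 caveolae and compare scaffold and caveolin1 radial profiles, also viewing single spots because averaging dilutes partial occupancy.

If the signal follows caveolae and exceeds the randomized and membrane baselines, we will report association with a subset of caveolae on fixed bottom membranes. Antibody staining of the endogenous scaffold will serve as confirmation.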